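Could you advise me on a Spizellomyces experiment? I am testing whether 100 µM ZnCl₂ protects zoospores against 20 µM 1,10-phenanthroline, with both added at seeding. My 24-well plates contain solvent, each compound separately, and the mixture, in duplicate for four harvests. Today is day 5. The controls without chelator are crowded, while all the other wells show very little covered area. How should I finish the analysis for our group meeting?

Reporting "no protection" today would treat failure to grow as proof of death. Your zinc-treated spores may be alive but arrested, and area cannot yet distinguish those states. Keep the plates.

Save today's images, then exchange the liquid in all wells for 1 mL of medium lacking both additives. Handle the chelator-only wells exactly like the mixture wells. Reimage to check retention, and return any floating spores after gentle centrifugation. On day 9, repeat the imaging with unchanged settings, verifying that new area consists of sporangia.

Estimate mixture minus chelator-only area fraction on days 5 and 9. Use a beta mixed model with zinc, chelator, time and their interactions, plus random effects for wells nested within harvests, and adjust for multiple comparisons.

A benefit confined to day 9 means zinc preserved recoverability. Such protection may be partial and does not appear in every species. If nothing returns, try 4 µM chelator or a shorter exposure. If both return equally, increase the dose. Even clear rescue would not identify a zinc-dependent target, since zinc may simply bind phenanthroline.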